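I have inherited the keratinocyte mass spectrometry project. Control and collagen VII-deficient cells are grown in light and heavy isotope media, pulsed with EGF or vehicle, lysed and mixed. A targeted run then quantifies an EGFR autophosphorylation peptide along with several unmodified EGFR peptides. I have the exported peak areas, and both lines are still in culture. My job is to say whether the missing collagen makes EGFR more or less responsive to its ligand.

These peak areas arise from digesting receptors from every compartment together, so a peptide carries no record of whether EGF could reach it. If collagen loss moves EGFR toward or away from the surface, my unmodified peptides could stay level while the accessible pool changes. That could mask a real difference in responsiveness.

I therefore need fresh runs with sister cultures that never see EGF, which would trigger endocytosis. I will tag those intact cells with impermeant biotin, quench, lyse and enrich on streptavidin. EGFR peptides relative to a steady surface protein will give S, and input EGFR will give T. An untagged sample and cytosolic peptides will expose background and leakage.

My R is phosphopeptide over unmodified peptides, less the vehicle value. After converting everything to deficient-over-control ratios, I will work out R × T/S replicate by replicate and tabulate it with R and S.

This only indexes activation per exposed receptor. The precedent is slim and concerns a different receptor, so I will check whether S/T actually departs from one.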